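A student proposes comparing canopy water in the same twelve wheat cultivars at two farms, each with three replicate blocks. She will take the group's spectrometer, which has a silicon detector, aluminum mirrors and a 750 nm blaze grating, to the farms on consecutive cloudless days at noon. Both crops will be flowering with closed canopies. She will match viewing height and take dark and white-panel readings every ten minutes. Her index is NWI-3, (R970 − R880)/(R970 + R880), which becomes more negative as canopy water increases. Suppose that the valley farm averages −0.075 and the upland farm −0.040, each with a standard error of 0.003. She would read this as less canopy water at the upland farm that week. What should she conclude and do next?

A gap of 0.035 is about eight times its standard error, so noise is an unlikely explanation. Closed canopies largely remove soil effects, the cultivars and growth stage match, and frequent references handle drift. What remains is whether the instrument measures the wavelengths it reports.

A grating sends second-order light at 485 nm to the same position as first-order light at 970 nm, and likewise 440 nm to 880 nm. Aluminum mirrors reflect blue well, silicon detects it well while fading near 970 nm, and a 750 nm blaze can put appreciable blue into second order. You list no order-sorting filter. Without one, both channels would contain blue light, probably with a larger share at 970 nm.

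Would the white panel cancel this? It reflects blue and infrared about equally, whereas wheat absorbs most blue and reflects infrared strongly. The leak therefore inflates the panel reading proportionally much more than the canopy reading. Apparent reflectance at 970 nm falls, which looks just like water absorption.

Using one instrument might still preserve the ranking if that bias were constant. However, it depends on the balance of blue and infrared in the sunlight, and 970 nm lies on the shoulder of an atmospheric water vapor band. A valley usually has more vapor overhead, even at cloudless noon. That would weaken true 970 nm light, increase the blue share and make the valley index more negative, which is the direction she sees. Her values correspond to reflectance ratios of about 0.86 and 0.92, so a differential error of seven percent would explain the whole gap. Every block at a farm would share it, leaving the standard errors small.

That seven percent, however, must be the change in the error between farms. With one unchanged spectrometer, the optical part is the same at both, and she has also matched the light by measuring at cloudless noon on consecutive days. Even if blue added a generous 20 percent to the panel reading, and valley air removed a further tenth of the true 970 nm light, the addition would rise only to about 22 percent. The ratio would shift by under two percent and the index by about 0.009, leaving most of the gap intact.

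That example also assumes a defect for which there is no evidence. Order sorting is a normal provision in spectrometers covering this range, and its absence from a brief description says little. Whatever offset these mirrors and this grating produce would matter when comparing her values with another instrument's, but it should largely subtract out of her own comparison.

Her reading is sound. She should report that NWI-3 averaged −0.075 in the valley and −0.040 in the upland, indicating less canopy water at the upland farm that week. The measurement plan can stay as proposed, and the next step is to investigate why the farms differ, starting with their water supply and crop growth.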